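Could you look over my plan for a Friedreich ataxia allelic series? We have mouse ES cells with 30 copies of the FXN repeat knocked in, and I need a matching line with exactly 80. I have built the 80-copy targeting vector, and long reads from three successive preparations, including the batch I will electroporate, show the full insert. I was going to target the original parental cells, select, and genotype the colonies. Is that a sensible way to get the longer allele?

A targeted clone gets its repeat from the donor molecule it recombines with. When a long tract collapses during plasmid growth, the donors are already short, and so are the resulting alleles.

That is when it pays to lengthen an integrated FXN tract with one adjacent wild-type Cas9 cut. Expect a few percent of clones to gain roughly one or two hundred copies from a long tract, while a nickase may give none. The evidence is thin and labs report mixed results, so anyone taking that route should pilot it first.

Your vector, however, holds all 80 copies in the very batch you will use. Ordinary targeting is right, and it gives you a defined length that break repair cannot promise.

Electroporate and select as usual, then confirm correct integration at both junctions. Run PCR across the repeat beside the vector and your 30-copy line. Finally, check length, purity and mosaicism by long-read sequencing, and bank early passages of clones that carry 80 copies.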